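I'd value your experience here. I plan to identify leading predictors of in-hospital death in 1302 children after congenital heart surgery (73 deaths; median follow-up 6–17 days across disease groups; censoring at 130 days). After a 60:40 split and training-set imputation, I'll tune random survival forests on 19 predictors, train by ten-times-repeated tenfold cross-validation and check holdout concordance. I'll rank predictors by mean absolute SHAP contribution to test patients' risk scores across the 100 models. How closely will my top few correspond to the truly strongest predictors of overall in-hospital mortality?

The first thing I notice is that you're applying SHAP to a single risk score, although a survival forest predicts a whole curve. That collapses time, so I'd ask whether it could hide a leading predictor. It would matter if a variable raised risk early and lowered it later, or if you wanted to distinguish causes of early and late death. But you're asking about overall mortality during one admission, with typical stays of one to two weeks. The usual forest score sums cumulative hazard over event times and already accounts for censoring, so SHAP can decompose it perfectly well. A marker of severe illness may fade in importance over the stay, but it is unlikely to reverse. I wouldn't expect time-resolved SHAP to overturn your leading group, and I'd keep your method.

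How close, then? You'll have roughly 44 deaths for training and 29 for testing. That should be enough to bring clearly dominant predictors to the top, but not to settle third versus fifth place. The 100 models share most of their patients, so averaging smooths fitting noise without adding independent evidence. Mean absolute SHAP also measures contribution across the cohort, so correlated variables share credit and rare, dangerous conditions can rank lower.

With good holdout concordance, I'd expect your top few to overlap substantially with the strongest of the 19 predictors. Report them as a leading group whose exact order is approximate.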